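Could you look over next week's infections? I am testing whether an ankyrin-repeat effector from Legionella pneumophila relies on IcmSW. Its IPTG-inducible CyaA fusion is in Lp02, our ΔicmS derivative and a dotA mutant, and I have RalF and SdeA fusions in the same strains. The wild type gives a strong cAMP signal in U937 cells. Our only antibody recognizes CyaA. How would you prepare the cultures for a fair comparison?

Most people would start by growing every strain to peak motility and matching fusion expression. Unfortunately, ΔicmS bacteria degrade the coupling protein DotL on entering stationary phase, so even an adaptor-independent effector can look dependent. Use growing cultures instead, since Dot/Icm already works in them.

1. Without a DotL antibody, let RalF locate your window. Assay it at several points along your growth curve, and find a late exponential point where the mutant still exports it as well as Lp02.
2. Add IPTG in early exponential phase, about 2.5 hours before that point. Check for comparable fusion levels with your CyaA antibody.
3. Harvest on schedule, while density is still climbing, even if few bacteria are swimming.
4. Wash, spin equal numbers onto differentiated U937 cells, and read cAMP an hour later.
5. Subtract the dotA background from both signals, then divide ΔicmS by Lp02.

Trust your effector's ratio if RalF is near one and SdeA is much lower. If RalF sags despite equal expression, move the harvest earlier.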